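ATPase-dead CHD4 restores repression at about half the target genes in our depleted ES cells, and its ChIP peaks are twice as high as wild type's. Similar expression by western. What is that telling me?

Most likely, the mutant binds but releases slowly, because the ATPase cycle helps CHD4 turn over on chromatin. The rescued genes may need only its presence as a NuRD scaffold, while the rest need remodelling. Before claiming ATPase-independent repression, I'd check four alternatives:

1. Residual endogenous CHD4 may be doing the work. Compare with empty vector at matched depletion, using a western that distinguishes the two proteins. If some remains, repeat with a degron or conditional knockout.

2. Trapped mutant may repress by obstruction. Run ATAC-seq or MNase-seq on depleted cells and both rescues. Repression without restored nucleosome organisation fits scaffolding or obstruction, but losing it after brief HDAC inhibition favours scaffolding.

3. The rescue may be indirect, through changes in cell state. Measure nascent RNA within a few hours of depletion, with the mutant already present.

4. Less likely, ATP binding or one hydrolysis event may suffice. A mutant that splits ATP but retains the products looks dead in phosphate-release assays. Unless yours cannot bind ATP, test single turnover with alpha-labelled ATP, denaturing the sample to count bound ADP too.

Start with the data you have, and plot rescue against peak gain for each gene. Rescue concentrated at the biggest gains suggests trapping, while rescue confined to weakly derepressed genes suggests partial function or a threshold effect.

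Treat the twofold increase as provisional unless the ChIP was spike-in normalised. FRAP would test slow release directly, with salt extraction as a simpler fallback, and a co-IP for HDAC1 and MTA2 would confirm that the mutant assembles into NuRD.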